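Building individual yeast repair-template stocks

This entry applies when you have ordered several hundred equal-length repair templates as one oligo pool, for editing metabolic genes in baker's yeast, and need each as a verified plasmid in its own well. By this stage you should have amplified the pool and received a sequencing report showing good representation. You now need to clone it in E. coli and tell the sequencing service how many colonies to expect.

A number calculated straight from that report may promise almost every template when only half are within reach, because cloning can strongly shift abundances. Losses are not well characterized and are sometimes small, so measure each library.

1. Obtain far more independent transformants than picks, and limit outgrowth. Cell division adds only duplicates.

2. Pool colonies from representative plates, greatly exceeding your planned pick, and sequence the plasmids with minimal amplification. Retain sister plates. This step is essential because it measures the population you will sample.

3. Compare with the original report at equal read counts. Dropouts and greater inequality reveal skew.

4. Sequence pilot clones to find the pure, readable fraction u and the error-free fraction q, since some picks are wasted.

5. Select N picks using the all-template average of 1 − (1 − u·p·q)^N, where p is plate frequency. Keep undetected templates as zeros, or coverage will be overstated.

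6. Reclone or resynthesize if the curve flattens early, because additional picks seldom reach depleted templates.

7. Track new templates batch by batch, so that you can stop when remaking is cheaper.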